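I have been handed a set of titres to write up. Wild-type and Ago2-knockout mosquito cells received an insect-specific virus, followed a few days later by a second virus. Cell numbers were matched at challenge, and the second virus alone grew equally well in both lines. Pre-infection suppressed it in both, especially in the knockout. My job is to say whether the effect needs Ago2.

Writing "Ago2 is dispensable" could mean mistaking dying cells for intact exclusion. Without RNA interference, the first virus may turn destructive. Matched counts miss later damage, and my challenge-only controls never met that virus.

I need each line infected with the first virus alone through harvest day, then checked by microscopy and MTT. I will calculate viability as 100 × infected signal / that line's mock signal.

Until viability proves comparable, I will name damage as the leading untested explanation and leave Ago2's role unresolved, because damage could conceal a lost mechanism.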